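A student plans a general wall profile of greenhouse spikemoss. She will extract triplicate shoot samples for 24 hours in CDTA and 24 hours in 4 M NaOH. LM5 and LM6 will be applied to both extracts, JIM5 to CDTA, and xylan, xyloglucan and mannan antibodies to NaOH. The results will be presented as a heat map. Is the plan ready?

Begin with the cells that the heat map will leave empty. Each represents a prediction used in place of a measurement. Such predictions are hazardous when they come from other organisms or from chemical expectation alone, since the experiment has no way to contradict them.

The empty hemicellulose cells are justified, because spikemoss gives those signals almost entirely in alkali. The empty JIM5 cell rests on two expectations: that CDTA will already have removed the homogalacturonan, and that alkali, by removing methyl esters, would leave JIM5 nothing to bind. Both fail in spikemoss. Her map would show galactan and arabinan with puzzlingly little homogalacturonan.

Spikemoss homogalacturonan, like its other pectin epitopes, is released mainly by NaOH, and a full day in CDTA does not cure this. JIM5 also still detects it in the 4 M extract. She should assign JIM5 to NaOH first, keeping its CDTA membrane if stocks permit. Because laboratories differ in how well JIM5 performs after alkali, she should also probe the NaOH extract with LM19, which binds unesterified homogalacturonan.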